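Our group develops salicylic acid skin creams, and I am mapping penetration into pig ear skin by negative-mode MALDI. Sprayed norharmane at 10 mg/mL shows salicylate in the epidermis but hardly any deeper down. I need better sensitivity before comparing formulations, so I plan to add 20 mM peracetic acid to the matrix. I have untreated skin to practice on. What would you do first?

Lower that dose, because even 10 mM is likely to dim your images. Enhancement is confined to around 5 mM and mostly disappears by 1 mM, so broad dilutions can miss it too.

Spot salicylate equally on untreated skin sections in triplicate, then spray matrix containing 0, 2, 3.5, 5 or 7 mM. Compare intensities at m/z 137.02 and examine the dermal coating under polarized light, since coarse crystals accompany signal loss. Adopt a reproducibly brighter, finely coated condition, favoring less additive. This check matters because the optimum for skin is unestablished.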